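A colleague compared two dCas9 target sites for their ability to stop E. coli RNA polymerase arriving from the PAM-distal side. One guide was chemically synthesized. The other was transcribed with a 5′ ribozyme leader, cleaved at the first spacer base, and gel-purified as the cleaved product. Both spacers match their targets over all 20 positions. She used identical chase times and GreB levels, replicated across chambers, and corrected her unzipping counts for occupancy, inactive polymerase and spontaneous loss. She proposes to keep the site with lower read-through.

Her comparison is sound. A leader would be a concern if it remained on the guide as an unpaired 5′ extension. Polymerase approaching from the PAM-distal side rezips the bubble and displaces that end first, and a dangling tail makes eviction easier, probably by helping the hybrid start to peel. An extension that pairs with the displaced DNA strand has the opposite effect, because it bridges the bubble. Either kind, present on only one guide, would confound a comparison of sites.

In her preparation, the leader was cut off and the cleaved RNA was purified. Both guides therefore start at the first spacer base and pair fully with their targets. Neither has a tail or a bridge, so she has no reason to redesign them or add a tail control.

She should proceed as planned, reporting each corrected read-through with its uncertainty and checking that a bulk run-off assay agrees. Provided the difference exceeds the sampling and chamber variation, the site with lower read-through is the better roadblock under her conditions.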